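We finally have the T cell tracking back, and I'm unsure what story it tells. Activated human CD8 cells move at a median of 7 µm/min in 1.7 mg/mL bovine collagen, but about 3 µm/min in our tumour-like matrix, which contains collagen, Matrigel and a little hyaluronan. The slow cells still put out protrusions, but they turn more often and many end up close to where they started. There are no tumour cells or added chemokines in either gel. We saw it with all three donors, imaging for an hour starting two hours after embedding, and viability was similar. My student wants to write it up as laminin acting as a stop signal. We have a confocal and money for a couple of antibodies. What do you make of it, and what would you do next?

My best bet is physical confinement. T cells move through loose collagen largely without integrins, squeezing through existing gaps, and Matrigel and hyaluronan can fill those gaps until the nucleus no longer fits. Protruding, turning and getting nowhere suggests cells searching for a way through. Adhesion to laminin or hyaluronan comes second, and Matrigel-borne factors such as TGF-beta a distant third. These data can't yet single out laminin.

I'd first hold the same bovine collagen at a final 1.7 mg/mL and compare it alone, with purified laminin-111, with hyaluronan, with Matrigel, and as the full mix. Match the laminin to what your Matrigel supplies, roughly 60% of its protein. Add dense collagen, around 4 mg/mL, as a laminin-free confinement control. Keep pH and gelation temperature identical, since both change pore size. If dense collagen reproduces the tracks and laminin doesn't, confinement is the better story.

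On the confocal, label cytoplasm and nuclei, keeping dye and laser exposure low, and image every 20 to 30 seconds at 37 °C, well above the glass. Trapped cells should stay polarised and push protrusions ahead of a stuck, deformed nucleus, whereas a stop signal should tend to round them up. Your existing movies may already show the shape difference, so look there first and extract arrest fraction and straightness per donor. Reflection imaging shows collagen fibres but misses Matrigel, so apparently open pores may be full.

Hold the antibody money until then. If laminin slows the cells, buy a blocking anti-integrin alpha 6, such as GoH3, and its isotype control, both azide-free. Preincubate at 10 to 20 µg/mL for 30 minutes and include it in the gel. Rescue in the full matrix, with no effect in plain collagen, would support your student's idea. If hyaluronan is responsible, try CD44 blockade instead. Should the results stay ambiguous, track cells on ICAM-1-coated glass with and without laminin, where pores play no part.

For now, you can write that the composite matrix reduces CD8 cell speed and persistence.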